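What else moves the number you are measuring? Brain imagers relate MRI signals to how widely nerve fibres fan out. But fanned-out regions tend to have less myelin insulation, so the fitted relationship also carries a density effect and can be misinterpreted.

Gene-silencing RNAs are ranked by how much they dim a fluorescent reporter. Those cutting far from the fluorescent gene can look weak, possibly because translation continues. In both cases, an incidental property enters the score.

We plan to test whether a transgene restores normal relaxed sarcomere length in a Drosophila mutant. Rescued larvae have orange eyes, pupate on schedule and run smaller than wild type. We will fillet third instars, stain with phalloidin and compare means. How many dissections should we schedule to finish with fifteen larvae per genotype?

These groups also differ in something incidental, which can shift the score just as density or cutting position does. Sarcomeres can lengthen with growth within the third instar, so small, fully rescued larvae could seem to have abnormally short ones. Labs disagree about this trend, so check it. Matching for size costs animals: if half qualify, schedule thirty per genotype.

1. Choose similarly sized larvae. Avoid Tubby controls, including TM6B siblings, because the marker shortens sarcomeres.
2. In a pilot, pin consistently and plot sarcomere length against fibre length in muscle VL3 for each genotype.
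3. Fix a shared fibre-length window, such as 400–500 µm, and divide fifteen by each genotype's qualifying fraction.
4. Measure crawling, since reduced contraction can lengthen sarcomeres.
5. Compare per-larva means within the window, confirm that fibre lengths are balanced, and report exclusions.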